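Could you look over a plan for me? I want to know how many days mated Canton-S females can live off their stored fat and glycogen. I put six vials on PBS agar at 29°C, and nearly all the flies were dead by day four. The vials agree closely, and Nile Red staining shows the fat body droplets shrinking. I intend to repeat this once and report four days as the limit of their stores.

Run the repeat on the mineral base of the holidic diet. PBS supplies mostly sodium chloride and no trace metals, and flies on it can die days before their stores require. Consistent vials and shrinking droplets cannot rule that out.

For one litre, autoclave 20 g agar in 850 mL purified water. At 60°C, add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. From separate stocks, add 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O, then top up. Verify these recalled amounts against the published formula.

House 15 females per vial at 65% humidity, flip every second day and score deaths twice daily. Allow up to about ten days for the last survivors.

Evidence is limited, so run PBS agar and water agar alongside, plus pH-matched mineral agar without acetic acid, which contributes about 10 kcal/L. Assay triglyceride and glycogen near death before calling the stores empty.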